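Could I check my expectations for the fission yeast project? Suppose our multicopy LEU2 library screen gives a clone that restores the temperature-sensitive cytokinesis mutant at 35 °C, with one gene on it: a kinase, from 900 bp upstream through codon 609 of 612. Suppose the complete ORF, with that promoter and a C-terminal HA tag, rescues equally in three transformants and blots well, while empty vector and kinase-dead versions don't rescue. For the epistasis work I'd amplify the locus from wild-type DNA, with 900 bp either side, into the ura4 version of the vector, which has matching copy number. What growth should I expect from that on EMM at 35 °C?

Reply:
The kinase-dead and empty vector results make a good case that kinase activity drives the suppression, and three matching transformants make a chance chromosomal suppressor unlikely. What remains is whether your new plasmid supplies the same activity in the same place.

Changing the marker should matter little, since copy number matches, provided the host is ura4-deficient and the EMM contains leucine if it needs it. The promoter is also accounted for, because the same 900 bp has worked twice. A PCR error could spoil an individual clone, but gives no reason to expect the design itself to fail.

The other end of the gene deserves more thought. The tagged construct looks like proof that the normal protein rescues, but HA also covers the natural carboxyl terminus, and the library clone lacks the last three residues. Signals such as a prenylation motif or a peroxisomal targeting tripeptide work only at the very end of a protein, so either alteration would disable them. Both constructs also presumably lack the native 3′ untranslated region, which could restrain expression. Your two positive results might therefore share a mislocalised or unusually abundant kinase, and a good blot cannot exclude either. The amplified locus would be the first version tested with both features intact. A library breakpoint so close to the stop codon adds a little suspicion, although a convenient restriction site could explain it.

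Most kinases carry no such terminal signal, and multicopy expression often overwhelms modest transcript regulation. I would therefore expect growth at 35 °C similar to the original clone, at odds of roughly two or three to one, with a real risk of weak or absent rescue. Read the last four codons now, since a recognisable targeting motif would reverse my forecast. Then spot the new construct beside the tagged one and empty vector before building the epistasis strains around it.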